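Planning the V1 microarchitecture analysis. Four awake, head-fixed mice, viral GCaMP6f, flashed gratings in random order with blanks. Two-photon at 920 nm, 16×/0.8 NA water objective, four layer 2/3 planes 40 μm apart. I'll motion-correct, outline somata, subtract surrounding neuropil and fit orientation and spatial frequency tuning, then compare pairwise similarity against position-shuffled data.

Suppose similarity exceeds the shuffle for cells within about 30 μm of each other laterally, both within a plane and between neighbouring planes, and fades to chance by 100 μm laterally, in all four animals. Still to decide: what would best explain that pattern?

I first wonder whether the optics could count one cell twice. A 0.8 NA objective at 920 nm gives an axial blur of roughly 4–8 μm in tissue, and somata are about 10–15 μm across. Bridging planes 40 μm apart would take far worse blur or large axial movement, and would not explain similarity between separate somata within a plane.

The virus also labels axons and dendrites, so neighbours share background fluorescence. However, that neuropil averages many differently tuned processes, and I am subtracting it and outlining only somata. A residual would need to be strong and locally tuned to produce this pattern, which seems unlikely, though I can vary the subtraction coefficient to check.

Could motion, stimulus light or GCaMP overexpression contribute? Motion and light leakage act across the field and largely survive in the shuffle, while overexpression has no obvious way to give neighbours matching preferences.

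My best explanation is therefore real, fine-scale clustering of tuning. Similarly tuned cells form loose groups tens of micrometres wide that extend at least 40 μm in depth, consistent with weak minicolumn-like organisation. Shared local input could produce this, although these data would not establish the mechanism.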